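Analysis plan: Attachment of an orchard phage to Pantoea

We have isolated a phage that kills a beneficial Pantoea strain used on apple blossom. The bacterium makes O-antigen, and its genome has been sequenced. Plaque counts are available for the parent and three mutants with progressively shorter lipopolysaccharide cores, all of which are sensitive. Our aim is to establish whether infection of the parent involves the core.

The existing counts cannot settle this question. Shortening the core also strips away O-antigen, which may let the phage reach a protein that is covered in the parent. All three mutants could therefore be sensitive despite a strict core requirement in smooth cells.

The primary comparison will use a mutant missing only a core side branch. We will choose the gene from this strain's own core pathway, following the logic of ΔwaaB in Salmonella Typhimurium. The mutant will qualify only if its silver-stained O-antigen ladder resembles the parent's.

Plating efficiency will be mutant titre divided by reference titre. The parent will be the reference for the branch mutant, and ΔwaaL, which has a complete core without O-antigen, will be the reference for truncations. For every strain, however well it plaques, we will also report adsorption as 1 − (supernatant titre / cell-free control titre).

Branch-mutant resistance that complementation reverses will establish a need for that sugar. Sensitivity will leave the main chain unresolved. Evidence for such route switching is narrow, so we will check by deleting candidate proteins in both smooth and rough cells.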